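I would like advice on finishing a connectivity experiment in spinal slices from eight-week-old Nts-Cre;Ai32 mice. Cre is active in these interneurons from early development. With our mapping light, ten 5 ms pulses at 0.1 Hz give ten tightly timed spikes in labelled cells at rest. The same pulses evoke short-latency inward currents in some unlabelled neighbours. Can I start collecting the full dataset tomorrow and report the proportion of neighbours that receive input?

Yes, start tomorrow. A delay is needed when Ai32 has recently been switched on with tamoxifen, because cells can fluoresce at one week yet need about three before light fires them. Your Cre has been active since development, so that waiting period does not apply. Your recordings also show that the labelled cells fire under the exact stimulus you will use.

Keep the illumination and the ten pulses at 0.1 Hz unchanged. Hold each neighbour near −70 mV and record response amplitude, failures, latency and jitter. Treat short, nearly constant latencies as candidate direct inputs, and seek confirmation with tetrodotoxin plus 4-aminopyridine. Report responding cells over cells tested, along with the number of mice. A silent neighbour can be scored in the ordinary way, as having no detectable input in that slice.

There is no need to add fast trains as a test of monosynaptic input. Nts-Cre cells can miss spikes at 2 Hz, at least in unsliced cord, and the slow rate you have verified already answers your question.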